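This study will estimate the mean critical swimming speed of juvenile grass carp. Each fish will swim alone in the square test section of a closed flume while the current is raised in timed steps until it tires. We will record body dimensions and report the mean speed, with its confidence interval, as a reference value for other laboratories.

The primary estimate will come from an evenly flowing section that the fish blocks by about 2%, with area equal to (π × body depth × body width / 4) / 0.02. The conventional 10% limit is insufficient: even with tail clearance, these juveniles score nearly a quarter lower at 9% than at 2%, and Bell–Terhune correction restores only about a fifth of that loss. Any tighter section, starting below 5% as an unproven precaution, will be compared with the 2% section using randomly assigned, size-matched fish. We will admit its corrected speeds only if the confidence interval excludes a meaningful shortfall.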